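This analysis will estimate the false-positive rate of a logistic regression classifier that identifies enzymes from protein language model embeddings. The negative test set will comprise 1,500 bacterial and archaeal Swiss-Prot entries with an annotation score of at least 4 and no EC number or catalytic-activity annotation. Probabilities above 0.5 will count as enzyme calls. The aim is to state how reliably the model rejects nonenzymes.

The obvious estimate, flagged entries divided by 1,500, treats every label as secure. However, noncatalytic roles are supported for only about 60% of such proteins, and some currently carry catalytic annotations.

A curator blinded to predictions will therefore grade current records as enzyme (explicit evidence), likely enzyme (strongly suggestive), nonenzyme (noncatalytic support only) or uncertain, after screening for inhibitors, pseudoenzymes and noncatalytic subunits. We will compare mean probabilities across grades and give their sizes. The pooled fraction will be published as the positive-call rate among entries lacking enzyme annotation.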